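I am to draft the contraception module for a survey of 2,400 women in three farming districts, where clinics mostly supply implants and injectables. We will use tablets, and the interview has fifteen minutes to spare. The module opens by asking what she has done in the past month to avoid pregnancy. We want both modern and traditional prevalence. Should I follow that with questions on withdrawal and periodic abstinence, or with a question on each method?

Length is the obvious objection to the longer version, but fifteen spare minutes will cover it.

What bothers me is that the shorter one leaves a whole class of answers to be volunteered. An open question collects what comes to mind, seems to count and feels safe to say. Something that needs no daily attention may fail those tests however important it is.

Here that could be an implant fitted two years ago, which a woman may not think of as something she did last month. That explanation is untested, but if such users stay silent, I would understate modern use and credit prompting with finding only traditional users.

Naming each method can uncover substantial modern use, and in some places doubles reported implant and injectable use. When each woman is coded by her most effective method, the modern gain tends to be the larger. When every method counts, it can still rival the traditional gain.

So I will take the longer version. Interviewers will describe every method not volunteered, to every woman, always for the past month, and store spontaneous and prompted answers separately. I will report the gains under both counting rules. Other teams' results are mixed, so I will pilot in all three districts first, and ask for insertion or injection dates wherever the gain is large.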